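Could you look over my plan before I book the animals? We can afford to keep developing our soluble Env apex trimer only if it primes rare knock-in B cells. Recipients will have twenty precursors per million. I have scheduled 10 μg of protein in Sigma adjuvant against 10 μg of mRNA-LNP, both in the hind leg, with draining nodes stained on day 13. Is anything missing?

Injecting everything into muscle looks fair, but could make you abandon a working protein. Apex trimer in that adjuvant can prime intraperitoneally while doing almost nothing intramuscularly.

Mix 10 μg in 100 μL of PBS with 100 μL of adjuvant for at least 25 minutes, inject it intraperitoneally, and count antigen-specific donor germinal center cells in spleen on days 8 and 13. Leave the mRNA arm unchanged, treating differences as differences between regimens. Retain leg-injected protein as your route control, especially since the evidence comes from a single formulation.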